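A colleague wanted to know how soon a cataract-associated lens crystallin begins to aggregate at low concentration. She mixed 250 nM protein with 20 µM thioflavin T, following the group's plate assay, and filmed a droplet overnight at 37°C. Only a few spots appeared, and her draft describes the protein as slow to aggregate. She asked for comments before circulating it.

Reusing the plate recipe assumes that the dye leaves assembly untouched, yet here it is present throughout at an 80-fold excess. Just 10 µM can inhibit dilute p53 aggregation. Whether this crystallin responds similarly needs checking before it is called slow. She should grow it with 0, 0.5, 1, 5, 10 and 20 µM dye, bring all samples to the same dye concentration at the end, and compare spot number, area and brightness. She should then film again at the lowest level that shows particles and matches growth without dye.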